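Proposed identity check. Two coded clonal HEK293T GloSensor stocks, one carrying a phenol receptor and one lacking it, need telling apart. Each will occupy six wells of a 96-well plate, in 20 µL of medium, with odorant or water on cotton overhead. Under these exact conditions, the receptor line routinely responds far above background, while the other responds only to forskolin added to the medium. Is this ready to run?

Comments. An endogenous response to the odorant would be the obvious concern, but the receptor-free line is known not to give one.

The shallow medium also catches the eye, since trimming a living detector's surroundings to speed delivery can impair it. At 20 µL, vapor responses reach about a third of their size at 50 µL, possibly from drying, osmotic stress or lost substrate.

That misleads when it hides a marginal response or distorts a comparison of sizes. Here the loss probably occurs, but the positive line is already known to be unmistakable at this very volume, and the only question is which stock responds. The plan can go ahead as written.

1. Load both stocks and leave 20 µL per well.
2. Apply odorant to the cotton in three wells of each, and water in the other three.
3. Label the stock that responds to odorant as the receptor line.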